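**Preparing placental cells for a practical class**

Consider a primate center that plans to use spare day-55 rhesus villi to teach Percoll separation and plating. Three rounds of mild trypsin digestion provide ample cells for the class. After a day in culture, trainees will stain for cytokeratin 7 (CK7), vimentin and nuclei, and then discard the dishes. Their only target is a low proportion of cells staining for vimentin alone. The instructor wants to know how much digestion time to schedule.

The length of a digestion should follow from what the cells must do. When an experiment calls for uniform trophoblasts from rhesus villi of this age, three rounds are too few. They yield cultures in which only some two-fifths of cells are CK7-positive and vimentin-negative, while about half are unidentified cells bearing both proteins. Continuing to eight rounds and retaining the last five raises the first figure above nine-tenths.

The class, however, is judged solely on vimentin-only cells. After Percoll and a day of culture, these amount to about one cell in a hundred from either pool. Five more rounds would add two and a half hours of incubation without improving that score, and the class has no use for extra cells.

The short procedure therefore serves. Minced, PBS-washed villi are digested at 37 °C for 10 min in 0.1% trypsin and 10 min in 0.2%, without agitation, and then for 30 min in 0.2% with agitation. The instructor should schedule those 50 minutes plus handling, and send the three pooled harvests on to cleanup and the gradients.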